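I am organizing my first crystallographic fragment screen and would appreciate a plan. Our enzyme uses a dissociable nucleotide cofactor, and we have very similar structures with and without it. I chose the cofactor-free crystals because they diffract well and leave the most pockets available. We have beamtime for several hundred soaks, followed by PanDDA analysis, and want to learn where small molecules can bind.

A PanDDA event is simply a place where one dataset departs from the average of many, so a shifting loop can trigger one as readily as a fragment. Loops that normally grip a cofactor are often mobile without it, and their false events can dominate a screen. Resolution and overall similarity tell you little about this.

Unless the cofactor pocket is your objective, I would proceed this way.

1. Compare your structures around that pocket for unmodeled residues, weak density and raised B-factors. Choose the bound form if it is better ordered or the answer is unclear.
2. Co-crystallize with enough cofactor for over 95% occupancy. Occupancy is L/(L + Kd), so free cofactor L in the drop should be at least 20 times Kd. Omit substrates and inhibitors.
3. Verify that the cofactor survives a mock soak, and supplement the soak if it fades.
4. Analyze roughly 40 solvent-only crystals and a few fragment soaks, watching for repeated loop events.

Support for this default is narrow, so let that pilot decide. Cleaner maps do not guarantee any particular hit rate.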